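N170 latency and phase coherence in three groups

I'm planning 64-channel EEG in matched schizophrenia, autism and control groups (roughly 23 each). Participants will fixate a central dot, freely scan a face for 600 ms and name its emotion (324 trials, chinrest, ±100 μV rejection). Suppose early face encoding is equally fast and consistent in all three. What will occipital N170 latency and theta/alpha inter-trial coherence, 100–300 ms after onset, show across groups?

Free scanning raises the possibility that the groups receive different visual input, because both clinical groups may explore faces differently and fixation on the eyes versus the mouth can shift the N170. The timing largely protects you, though. Everyone starts at the central dot, and the first saccade on a face usually comes roughly 200 ms or more after onset, with its visual response following about 80 to 100 ms later. The N170 has already been generated from the initial view by then. To change its latency, one group would need to be systematically off the dot at onset, which different scanning preferences do not imply.

Coherence is a little more exposed, since your window runs to 300 ms and theta estimates smear over time. Early saccades could contribute at its end, but their timing varies between trials, whereas the large P1 and N170 responses are tightly locked to onset and should dominate. A sizeable group effect would need frequent, unusually early saccades in one group. Checking onset latencies in the eye channels, or with an eye tracker, would reveal that.

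The rejection threshold may also remove more trials in the clinical groups, and coherence is biased upwards with fewer trials. However, the chance level is only about 0.05 with 300 trials and 0.07 with 150, and the bias is smaller still where there is strong phase locking. That matters little unless some participants lose most of their data, and matching trial counts deals with it.

Given equally fast and consistent encoding, you should see similar N170 latencies, roughly 150 to 190 ms, and a clear, similar rise in theta/alpha coherence in all three groups. Any differences caused by scanning should appear mainly later in the epoch.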